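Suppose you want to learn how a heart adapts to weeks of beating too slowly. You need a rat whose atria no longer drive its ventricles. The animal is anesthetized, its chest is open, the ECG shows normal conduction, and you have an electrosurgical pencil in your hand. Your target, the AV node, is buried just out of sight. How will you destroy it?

Most people would push in a needle and switch on the current. Unfortunately, tissue bonds to that needle, and pulling back can cause a fatal bleed. You can get lasting block from outside. Touch a polished, blunt tip to the muscle between the aorta and the neighboring fat pad, then coagulate for three seconds at 25 watts. Make it about 0.8 millimeters across, because two millimeters generally means a burned aorta and a dead rat. Not every lab finds the same, so test survival and four-week block in your own hands.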